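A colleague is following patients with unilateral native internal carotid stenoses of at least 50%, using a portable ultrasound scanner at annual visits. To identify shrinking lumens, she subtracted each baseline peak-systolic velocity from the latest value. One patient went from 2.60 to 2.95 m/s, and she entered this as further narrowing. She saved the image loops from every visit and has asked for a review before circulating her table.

Carotid jet velocity reflects lesion length as well as lumen area, with longer lesions running faster at equal area from about 7 mm upward. Her subtraction could therefore mistake a lengthening plaque for a tightening one.

She should reopen both visits and measure the full length, L, in millimetres, using the diastolic view where it is greatest. Area in mm² is then approximately 0.31 × L/(PSV − 2.02), where PSV is peak-systolic velocity. If this lesion had grown from 10 to 16 mm, both visits would give about 5.3 mm².

End-diastolic velocity (EDV) provides a cross-check through 0.12 × L/(EDV − 0.63). Both velocities must sit well above the subtracted constants, and areas cannot exceed the normal distal lumen. She should flag lesions under 7 mm and omit heavily calcified or nearly occluded ones.

Reports of the length effect are inconsistent, and ultrasound lengths are unvalidated. Before labelling anyone as progressing, she should have the lengths read independently and compare both approaches with reference imaging where available.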